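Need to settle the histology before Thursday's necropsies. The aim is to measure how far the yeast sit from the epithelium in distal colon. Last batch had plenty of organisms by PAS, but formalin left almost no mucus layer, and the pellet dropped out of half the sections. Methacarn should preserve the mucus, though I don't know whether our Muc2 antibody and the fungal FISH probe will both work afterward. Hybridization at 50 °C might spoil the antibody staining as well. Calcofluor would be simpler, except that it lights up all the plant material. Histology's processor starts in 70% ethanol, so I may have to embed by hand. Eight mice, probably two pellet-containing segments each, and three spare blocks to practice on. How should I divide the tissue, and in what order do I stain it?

I'll put both segments from every mouse in methacarn, then stain in the order FISH, Muc2, DAPI. Both stains generally work after methacarn, and formalin has already failed for this measurement. Hybridizing first means the antibody never sees 50 °C.

1. Before Thursday, I'll use the spare blocks to compare FISH alone, Muc2 alone and both. If they're formalin blocks, poor mucus staining won't predict the methacarn result.
2. At necropsy, I'll cut two unopened, unflushed segments with a few millimeters beyond each pellet. They go straight into fresh methacarn (60% methanol, 30% chloroform, 10% glacial acetic acid) for about 24 hours, in glass in the hood. The most distal is for measurement, and the other is for optimization and backup.
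3. I'll process by hand, since 70% ethanol risks the mucus, unless histology can start at absolute ethanol. That means two changes each of methanol (30 minutes), absolute ethanol (20 minutes) and xylene (15 minutes), then about two hours in paraffin.
4. I'll cut 5 µm cross sections through the pellet onto charged slides, floating briefly and baking at 60 °C to help retain it.
5. After dewaxing, I'll hybridize at 50 °C in a humid chamber for three hours to overnight in the probe's usual buffer, then wash. I'll skip protease, which damages mucus.
6. Blocking comes next, then Muc2 overnight at 4 °C, secondary for one to two hours, and DAPI. A far-red probe label and a no-probe control will help with plant autofluorescence.

If Muc2 fails after FISH, I'll use fluorescent UEA-I, or Alcian blue on an adjacent section, avoiding WGA because it also binds chitin. If FISH is weak, an anti-Candida antibody from a different host species is more specific than calcofluor, and Alcian blue with PAS is the simplest fallback.

I'll measure yeast-to-epithelium distance and mucus thickness blind on three sections per mouse, excluding places where the pellet has pulled away, and treat each mouse as one replicate.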